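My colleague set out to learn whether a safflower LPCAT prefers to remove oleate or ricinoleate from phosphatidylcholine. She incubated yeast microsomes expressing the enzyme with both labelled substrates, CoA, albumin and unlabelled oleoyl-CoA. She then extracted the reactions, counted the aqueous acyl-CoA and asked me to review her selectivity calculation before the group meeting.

Comparing acyl-CoA counts is the natural first move, but here it can reverse the answer. Yeast microsomes hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin effectively shields only the latter. Despite her unlabelled trap, nearly all transferred ricinoleate will be free acid in the chloroform phase. She should count each free acid after TLC, add the corresponding acyl-CoA (including protein-bound material), subtract empty-vector counts and divide by specific radioactivity. A parallel reaction with the CoA scavenger DTNB, exceeding free thiols, should nearly abolish both products. Persistent release would suggest phospholipase activity.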